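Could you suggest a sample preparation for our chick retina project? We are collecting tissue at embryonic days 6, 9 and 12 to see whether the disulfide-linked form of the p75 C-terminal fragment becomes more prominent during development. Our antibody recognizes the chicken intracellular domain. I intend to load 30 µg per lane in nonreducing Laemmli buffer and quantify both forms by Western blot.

Add β-mercaptoethanol to that buffer at 1%. With none, the fragment may streak and yield too little monomer, probably because it aggregates. The dimer, joined within its transmembrane segment, tolerates this mild treatment, whereas conventional 5% buffer risks splitting it.

1. Pilot one retinal extract at 0%, 1% and 5%, with blank wells between them, since this recipe comes from a single group.
2. Go below 1% if the dimer vanishes, or slightly above if streaking remains.
3. Process all ages with the chosen concentration and matched heating and handling times, then compare ratios.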